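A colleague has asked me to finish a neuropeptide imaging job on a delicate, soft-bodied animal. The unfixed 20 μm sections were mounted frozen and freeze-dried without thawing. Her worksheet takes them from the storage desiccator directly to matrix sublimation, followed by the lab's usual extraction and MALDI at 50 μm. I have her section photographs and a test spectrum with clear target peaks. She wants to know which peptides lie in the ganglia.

Does tissue this delicate need supercritical CO₂ drying? That helps when a fragile section has been rinsed and the evaporating liquid would pull on its pores and crack it. These sections lost their water as ice, by sublimation, and the worksheet has no rinse. Her clear peaks give me no reason to add one. There is therefore no rinse liquid to remove, and soaking dry sections in solvent would gain nothing. I'll coat them as written, acquire the images and match the peptide signals to the anatomy.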